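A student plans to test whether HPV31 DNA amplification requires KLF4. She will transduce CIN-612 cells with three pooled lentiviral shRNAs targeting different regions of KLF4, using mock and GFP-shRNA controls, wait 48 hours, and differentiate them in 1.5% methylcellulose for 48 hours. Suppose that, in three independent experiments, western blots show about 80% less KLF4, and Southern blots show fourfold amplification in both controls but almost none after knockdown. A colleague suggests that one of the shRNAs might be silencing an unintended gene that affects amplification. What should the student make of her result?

I'll start with the shRNAs, which enter the cells, get processed into guides and lower KLF4 protein by about 80%. The GFP control covers infection and general loading of the silencing machinery, but each KLF4 guide could also repress other transcripts through its seed sequence. Because they are pooled, three experiments repeat the same possible off-target effects, so the colleague's point is fair. How large would that effect need to be, though? One guide, at roughly a third of the total dose, would have to suppress an unrelated gene enough to abolish nearly all amplification. Seed effects are usually modest, whereas the intended target is strongly depleted and is a known regulator of keratinocyte differentiation, on which amplification depends. I find KLF4 the likelier cause.

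Next I follow the viral DNA. The episomes are copied in differentiating cells, which must be washed out of methylcellulose before their DNA is extracted and blotted. Could the amplified copies be left behind? With equal loading of total DNA, simply recovering fewer cells would not change copies per cell. Erasing a fourfold rise would take selective loss of most of the amplifying cells, which I have no reason to expect and which should be evident in cell yield and viability.

That leaves the question of where KLF4 acts. It might work at the viral genome, or it might enable the differentiation that amplification needs. Either would count as a requirement, so this limits only her claim about mechanism.

I would read the result as good evidence that KLF4 is needed for differentiation-dependent HPV31 amplification in these cells. An off-target explanation is unlikely, though not excluded. She can settle it by showing that at least two of the shRNAs work individually, or by restoring amplification with shRNA-resistant KLF4.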